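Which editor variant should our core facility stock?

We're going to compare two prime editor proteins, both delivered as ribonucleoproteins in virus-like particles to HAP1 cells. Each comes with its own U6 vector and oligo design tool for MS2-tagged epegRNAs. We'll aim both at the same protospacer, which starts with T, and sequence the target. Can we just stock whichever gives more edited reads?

At some targets, one mismatched G added to the guide's 5′ end lowers editing by these particles roughly three- to fivefold. U6 workflows routinely add it. If only one of yours does, you could credit the protein for a difference caused by the spacer. The size depends on the target and has been gauged at very few sites, so check it directly.

Inspect both tools, vectors and overhangs, and give both editors the native 20 nucleotides upstream of the PAM, starting with T. For each editor, also build the extended guide and a 20-mer with G replacing the T. That replacement seems comparable to native, though evidence is scant.

Produce and concentrate everything in parallel by the same procedure. Run replicated, volume-matched titrations and harvest at 72 hours. Below saturation, compare correct, indel-free reads as a fraction of aligned reads.

Choose the editor from comparisons that use identical spacers. Stock it with its better 20-mer, unless the extended guide outperforms that by more than the variation among replicates.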